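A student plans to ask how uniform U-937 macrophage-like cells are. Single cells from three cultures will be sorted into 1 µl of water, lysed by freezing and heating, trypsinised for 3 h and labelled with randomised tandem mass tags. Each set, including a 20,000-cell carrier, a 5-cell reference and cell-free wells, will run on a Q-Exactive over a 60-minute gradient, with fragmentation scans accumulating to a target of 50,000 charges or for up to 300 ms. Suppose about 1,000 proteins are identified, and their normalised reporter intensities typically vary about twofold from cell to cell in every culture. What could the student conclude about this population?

The 20,000-cell carrier is the detail that matters. Each fragmentation scan stops filling at about 50,000 charges, and nearly all of these will come from the carrier. A single cell's share is roughly one part in 20,000, or two to three ions per peptide, and only some of those yield reporters. The 300 ms limit cannot help, because abundant peptides reach the target first.

Counting two or three ions gives an error of roughly 60 to 70%, and such signals are at or below the Orbitrap's detection limit. Averaging a few peptides would not rescue them, so identical cells could easily appear to differ twofold. The same noise would recur in every culture, while the 1,000 identifications mainly reflect the carrier.

The student therefore cannot tell how uniform these cells are. The experiment should be repeated with a carrier of about 100 to 200 cells and a higher ion target, including single-cell-sized aliquots of pooled lysate. Only variation exceeding that among the aliquots would support real differences between cells.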